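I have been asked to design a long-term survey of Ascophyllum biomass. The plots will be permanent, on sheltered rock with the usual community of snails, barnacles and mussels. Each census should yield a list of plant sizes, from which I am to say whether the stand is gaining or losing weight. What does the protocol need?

If I simply used length × maximum circumference squared, I could announce gains and losses that were really changes in mussel settlement. It is the best predictor for harvested plants, but field experience points to mussels adding girth, and squaring magnifies the addition. I can't just pull heavily fouled shoots apart either, because I might break what I am supposed to be following.

I can get a tape around all the shoots 2–3 cm above the holdfast with little disturbance. How much error that removes isn't settled, and the calibration will be noisier, but I could keep doing it in a bad mussel year.

So plants over 10 cm need length, basal girth at constant height and tension, and a fouling note. Those of 2–10 cm need only length, and I'll tally anything smaller. Outside the plots I'll measure, cut, clean and weigh plants, fitting log mass to log(length × basal girth), or log length for the short ones. Bias-corrected back-transformed masses, summed and divided by area, will give biomass.

I can't recover past measurements once mussels arrive, so basal girth will be compulsory from the first census.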